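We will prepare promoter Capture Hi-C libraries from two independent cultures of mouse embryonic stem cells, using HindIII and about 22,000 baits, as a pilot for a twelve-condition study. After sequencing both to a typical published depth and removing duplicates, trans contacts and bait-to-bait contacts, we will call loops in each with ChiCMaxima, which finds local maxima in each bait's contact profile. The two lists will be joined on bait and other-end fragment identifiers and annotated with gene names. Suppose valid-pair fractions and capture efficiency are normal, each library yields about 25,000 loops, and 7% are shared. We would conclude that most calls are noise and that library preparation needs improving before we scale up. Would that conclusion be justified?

For 7% overlap to indict the libraries, a real loop present in both cultures would have to be called twice and then recognized as the same loop by the join. Normal valid-pair fractions and capture efficiency argue against gross failure of ligation or capture, though they don't establish library complexity. Nothing stated establishes that a real loop would receive the same other-end identifier twice, so I need to look at how that identifier is chosen.

ChiCMaxima picks the summit of a smoothed contact profile. HindIII fragments average about 4 kb, while a contact generally raises the signal across several neighbouring fragments. At ordinary depth, spread over 22,000 baits, individual distal fragments have modest counts. If neighbours each expect twenty reads, sampling alone moves each by four or five, easily enough to shift the top of a broad peak even after smoothing. The join then scores a shift of one fragment as complete disagreement.

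Could that produce something as low as 7%? If each summit lands anywhere among five to ten fragments, exact agreement would be only 10–20%, even with every loop real and detected twice. If half the loops also miss the threshold in the other library, I get 5–10%. Good libraries could therefore give this result, though reports from different labs disagree on how much shifted summits lower exact agreement. So could mostly spurious calls, and the exact join cannot tell me which I have. Better preparation might leave the figure almost unchanged.

The existing data can separate these readings. Real peaks should have a nearby partner for the same bait in the other replicate. However, allowing a tolerance also increases accidental matches, especially near the bait, so I need a chance baseline that preserves distance from the bait.

The conclusion would not be justified. I would leave the preparation unchanged for now and rematch calls within each bait, allowing about 20 kb between summits, then judge reproducibility by how far that overlap exceeds the overlap of distance-matched randomized calls.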